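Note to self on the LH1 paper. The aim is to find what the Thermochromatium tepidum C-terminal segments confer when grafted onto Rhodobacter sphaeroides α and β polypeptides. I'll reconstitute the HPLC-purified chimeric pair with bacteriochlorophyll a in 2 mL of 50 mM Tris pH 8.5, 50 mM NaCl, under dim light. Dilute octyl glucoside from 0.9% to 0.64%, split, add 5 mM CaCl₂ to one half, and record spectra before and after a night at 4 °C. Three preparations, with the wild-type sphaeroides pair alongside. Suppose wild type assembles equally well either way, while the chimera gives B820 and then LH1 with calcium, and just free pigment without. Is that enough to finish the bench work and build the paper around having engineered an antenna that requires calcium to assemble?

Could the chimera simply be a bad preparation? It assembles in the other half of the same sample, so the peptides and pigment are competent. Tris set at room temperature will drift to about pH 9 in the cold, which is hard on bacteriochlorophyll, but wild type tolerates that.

How far can I lean on wild type, though? It shows that the pigment survives and that native polypeptides assemble in this solution. I've altered both partners, and if that weakened their association, conditions that wild type shrugs off could stop them entirely. Calcium might then just be making up the loss. My control hasn't cleared the buffer for the chimera.

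I couldn't work out from this which ingredient matters, if any. Limited experimental evidence on engineered LH1 is what singles out salt: a weakly assembling pair can form B820 and LH1 without calcium at around 0.02 M ionic strength, yet form neither at around 0.06 M. The reason isn't known, and the threshold may differ for my construct. Still, my Tris contributes about 0.015 M and my NaCl brings it to 0.065 M, so I can't stop here.

I'll repeat the three preparations in 50 mM Tris pH 8.5 with no NaCl, made from the solid base and hydrochloride, and split them with and without 5 mM CaCl₂. I'll run the original buffer alongside so that any change can be assigned to salt. If calcium-free complex appears, I'll report that calcium enhances assembly, giving the fold change and ionic strength. If none does, I'll claim only that none was detectable under those conditions.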